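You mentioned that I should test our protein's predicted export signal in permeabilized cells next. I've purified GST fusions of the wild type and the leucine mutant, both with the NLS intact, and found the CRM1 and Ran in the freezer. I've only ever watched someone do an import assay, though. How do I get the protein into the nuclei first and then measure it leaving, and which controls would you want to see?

Run two stages: load the nuclei through the NLS, wash, then add CRM1 and follow the loss of nuclear signal. You'll also need importins alpha and beta plus NTF2, or reticulocyte lysate. Purified factors are preferable, since lysate contains CRM1.

1. Prepare transport buffer: 20 mM HEPES pH 7.3, 110 mM potassium acetate, 2 mM magnesium acetate, 1 mM EGTA and 2 mM DTT.
2. Permeabilize HeLa cells on coverslips with about 40 µg/ml digitonin for five minutes on ice, then wash.
3. Load for 30 to 60 minutes at room temperature with roughly 1 µM each of cargo, importins and NTF2, 3 µM Ran and energy (1 mM ATP, 0.5 mM GTP, 5 mM creatine phosphate, 20 U/ml creatine kinase). Include 0.01% Triton X-100 to reduce cargo sticking to cytoplasmic remnants, where it can mimic export. Dilute accurately, as higher doses can open nuclei.
4. Wash cold and fix a time-zero coverslip.
5. Add 0.2 to 0.5 µM CRM1 with Ran, energy and 0.01% Triton, fixing after 10, 20 and 30 minutes at room temperature.
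6. Permeabilize with 0.25% Triton, stain for GST and normalize each protein's nuclear signal to its own time zero.

Alongside the mutant, I'd want no added CRM1, CRM1 pretreated with excess leptomycin B, a known NES cargo, and 70 kDa dextran exclusion to confirm that nuclei stay intact through both incubations. If the trace Triton makes yours leak, replace it with 1% BSA (10 mg/ml).

Try loading alone first. If wild type loads poorly, residual CRM1 may already be exporting it. Pretreat the live cells with leptomycin B, which binds covalently, then wash thoroughly.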